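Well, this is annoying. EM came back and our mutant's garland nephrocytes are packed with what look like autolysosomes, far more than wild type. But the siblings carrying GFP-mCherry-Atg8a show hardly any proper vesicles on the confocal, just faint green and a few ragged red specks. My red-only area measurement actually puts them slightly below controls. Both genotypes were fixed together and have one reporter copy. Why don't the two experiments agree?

They may well agree. Garland nephrocytes seem to degrade this reporter so quickly that more autophagy gives faint green cells with few visible vesicles, even when EM shows plenty of autolysosomes. The ragged specks may be aggregates of cleaved mCherry, so I wouldn't rely on red-only area or a red/green ratio.

If your images share unsaturated settings, outline whole cells, measure mean background-subtracted GFP, average per animal and divide by the control mean. Lower GFP suggests more autophagy. Results vary between labs, so check that Tor RNAi lowers it and Atg5 RNAi raises it in your hands.

Then work through the alternatives:

1. Expression may be lower in the mutant. Compare plain GFP under the same driver, and check cell size.

2. Large, watery vacuoles can collapse or lose their contents with formaldehyde, detergent and mounting, and the mutant's may be more fragile. Image both genotypes live in Schneider's medium, under a supported coverslip, after five minutes in 100 nM LysoTracker Deep Red. If large red vesicles appear, stay live or try fresh methanol-free formaldehyde without detergent.

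3. If any vesicles are both green and red live, they may be poorly acidified, so your red-only mask excludes them. Fixation can also revive quenched GFP.

4. The EM structures may be endolysosomes, which abound in nephrocytes and can resemble autolysosomes. Check Rab7 staining and a fluorescent dextran pulse and chase, and look for recognisable cytoplasmic cargo in the EM.

Should that leave it unresolved, stain endogenous Atg8a and Ref(2)P in reporter-free animals. Accumulated autolysosomes can also reflect slow clearance, but that should leave GFP high. Lower GFP that recovers with Atg5 knockdown, together with your EM, would make a good case for increased autophagy.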